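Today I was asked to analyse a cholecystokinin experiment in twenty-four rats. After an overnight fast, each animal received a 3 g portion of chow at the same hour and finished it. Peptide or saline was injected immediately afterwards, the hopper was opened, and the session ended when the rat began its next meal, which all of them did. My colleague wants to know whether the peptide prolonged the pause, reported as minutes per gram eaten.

Before dividing, I should consider when minutes per gram goes wrong. During free feeding, meals land on top of whatever remains from earlier ones, so their weights are poor guides to fullness. Meal sizes also vary, and dividing a baseline wait by a small meal inflates the score. Such records call for reconstructing gut contents and regressing intervals on them.

Here, every rat started essentially empty and ate the same 3 g once. There are no earlier meals to carry forward, and the denominator never changes. An emptying model would assign practically the same fullness to everyone, leaving no slope to estimate. The requested ratio is simply the pause divided by three, so the groups are already compared at matched fullness.

I will calculate it as asked, plot one point per rat, and report the difference between groups with a confidence interval, using Welch's t-test if the distributions look reasonable. I will give the raw minutes too. My conclusion will concern the pause after this portion in fasted rats, without claiming a mechanism.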